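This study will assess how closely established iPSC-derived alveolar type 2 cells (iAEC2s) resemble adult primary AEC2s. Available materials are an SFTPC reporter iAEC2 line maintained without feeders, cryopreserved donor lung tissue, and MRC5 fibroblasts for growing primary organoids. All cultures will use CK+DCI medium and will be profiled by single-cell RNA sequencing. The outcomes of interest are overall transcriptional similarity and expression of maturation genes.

**Main comparison.** Feeder-free iAEC2s will be compared with MRC5-supported primary organoids. Feeders will deliberately be unmatched, because MRC5 reduces iAEC2 SFTPC within a week and drives some cells into a KRT17-positive transitional state. Identical coculture would therefore underestimate similarity.

**Schedule.** Starts will be staggered to give comparable confluence at capture.

- On day 0, each insert receives 5,000 primary AEC2s and 50,000 fibroblasts. These will not be passaged.
- On day 14, iAEC2s are plated alone in droplets at 400 cells/µL, and at 10,000 per insert as a format control.
- On day 21, all cultures are captured alongside uncultured AEC2s from the same donors.

**Analysis.** Live cells will be sorted without reporter gating, with EPCAM selection for cocultures. We will compute Pearson correlations over about 3,000 variable genes, score maturation within cell cycle phases, and flag SFTPC-low clusters high in KRT17, KRT8 and CLDN4.

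**Limitations.** Cell origin remains confounded with feeders and duration. The fibroblast evidence is narrow and the timings are unoptimized, so pilots will check growth rates and one-week SFTPC and KRT17 responses.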